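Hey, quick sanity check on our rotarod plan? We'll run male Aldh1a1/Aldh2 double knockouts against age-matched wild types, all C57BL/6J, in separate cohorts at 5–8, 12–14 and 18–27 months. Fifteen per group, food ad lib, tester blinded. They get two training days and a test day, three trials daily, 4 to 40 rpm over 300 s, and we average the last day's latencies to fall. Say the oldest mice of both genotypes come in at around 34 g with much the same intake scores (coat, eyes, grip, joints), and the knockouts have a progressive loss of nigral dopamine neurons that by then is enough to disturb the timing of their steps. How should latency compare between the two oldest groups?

Latency on an accelerating rod measures how long a mouse can keep matching its steps to a rising speed, so disturbed step timing bears on it directly. Your ramp adds 0.12 rpm per second, which means that a mouse losing its rhythm just 4 rpm earlier falls about 33 seconds sooner. If the neuron loss had no motor effect, the two old groups should show a similar age-related decline.

The first thing that could mimic or hide a difference is body condition. Lighter mice generally stay on longer, so a thin knockout could match a heavy wild type despite worse coordination. That would probably take a gap of several grams, and both your groups are around 34 g. Similar grip, joint and eye scores also make weakness, arthritis or cataracts unlikely explanations.

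The second is that old mice might all fall so early that there is no room for a deficit. That would require the wild types to fail near the starting speed. Reasonably healthy, trained C57BL/6J males can usually manage well above 4 rpm even in old age, so the range should be compressed but usable.

The third is clinging to the rod and riding it round, which adds time without any stepping. The knockouts would have to do this much more than the controls to erase the gap, and with similar weight and grip there is little reason to expect that. Noting the first passive rotation would cover it.

I would expect the oldest knockouts to have a shorter mean latency than their age-matched wild types, with both probably below their young counterparts and the genotype gap clearer than at 5–8 months. The size can't be predicted from these details, but your plan is sound, and that difference would reasonably be read as impaired motor coordination.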